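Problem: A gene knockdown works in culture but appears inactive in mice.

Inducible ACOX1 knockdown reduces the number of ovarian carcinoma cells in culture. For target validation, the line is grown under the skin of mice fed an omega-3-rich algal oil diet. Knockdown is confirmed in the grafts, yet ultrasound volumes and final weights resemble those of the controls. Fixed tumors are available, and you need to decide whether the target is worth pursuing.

Possible cause: Cancer cells may have died while fluid, necrosis and perhaps stroma preserved tumor size. This can happen with ACOX1 inhibition on fish oil. The evidence is limited, so test whether it applies to your model.

Remedy: Judge the response by surviving cancer cells, and treat size as secondary.

1. Cut complete cross-sections at three or more evenly spaced levels. Stain for pan-keratin, vimentin and nuclei, with adjacent H&E.
2. Analyze whole scans blind at fixed thresholds. Keep torn sections, which may come from the strongest responders.
3. Measure the area of keratin-positive cells with intact nuclei outside necrosis.
4. Divide by all tissue area, including stroma and necrosis but excluding skin, tears and cavities.
5. Multiply by drained weight and compare groups using one value per mouse. If tumors were never drained, report the fraction as exploratory, then prespecify burden and weigh bisected, drained tumors in a repeat.

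Check: Confirm the scoring by hand in each group. If composition, including fluid, proves similar, the original size comparison stands.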